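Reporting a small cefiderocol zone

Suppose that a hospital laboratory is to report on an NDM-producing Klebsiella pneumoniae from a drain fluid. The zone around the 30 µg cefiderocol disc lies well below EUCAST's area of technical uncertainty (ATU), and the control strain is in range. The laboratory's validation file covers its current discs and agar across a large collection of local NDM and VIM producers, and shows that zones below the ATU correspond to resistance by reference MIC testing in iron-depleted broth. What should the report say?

A small zone is evidence of resistance only to the extent that it predicts the minimum inhibitory concentration (MIC). In NDM- and VIM-producing Enterobacterales, chiefly K. pneumoniae, that link can be weak. With Liofilchem discs on bioMérieux Mueller-Hinton agar, about three quarters of isolates below the ATU can be expected to test susceptible with the UMIC microdilution kit. A laboratory that does not know how its own materials perform should therefore confirm resistant and ATU results before releasing them.

This laboratory does know. Its validation covers the discs and agar in use, the kind of organism in hand and the range in which this zone falls. The comparator was also the reference method, so the conclusion does not depend on the accuracy of a commercial kit. An extra MIC would only revisit a question that has been answered.

The ordinary reading therefore applies. Record the diameter, interpret it against the current EUCAST breakpoint and report the isolate as resistant to cefiderocol. Count it as resistant in the cumulative antibiogram as well.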